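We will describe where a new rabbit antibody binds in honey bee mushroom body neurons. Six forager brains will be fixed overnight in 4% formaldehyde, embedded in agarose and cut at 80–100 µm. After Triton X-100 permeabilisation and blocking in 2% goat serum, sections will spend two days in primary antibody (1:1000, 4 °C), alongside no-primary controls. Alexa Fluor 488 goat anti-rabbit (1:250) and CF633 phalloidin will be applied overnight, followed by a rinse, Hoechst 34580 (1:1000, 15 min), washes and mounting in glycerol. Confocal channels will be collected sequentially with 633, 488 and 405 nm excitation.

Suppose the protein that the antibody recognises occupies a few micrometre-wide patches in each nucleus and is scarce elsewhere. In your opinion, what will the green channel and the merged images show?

Standard immunofluorescence was developed largely on thin vertebrate sections and cultured cells. It relies on antibodies reaching their target, low background fluorescence and structures large enough to resolve. Bee Kenyon cells are tightly packed, but their nuclei, roughly 5–10 µm across, can readily show micrometre-wide patches. Triton and two days in primary antibody should give adequate access from both cut faces. Any shortfall would dim the middle of the section without creating nuclear patches. Tracheae and pigment granules in foragers may autofluoresce, but they lie outside nuclei and will also appear in the no-primary controls.

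Hoechst shares the nucleus with the target, so interference deserves consideration. To distort the pattern, it would have to quench Alexa Fluor 488 or rival its brightness. It binds DNA, is added after the antibodies, and absorbs at wavelengths too short to quench green emission appreciably. It is also barely excited at 488 nm, so sequential collection largely removes bleed-through. Strong ultraviolet or violet exposure can convert some Hoechst into green-emitting forms, but this should be minor with ordinary scanning and 405 nm collected last.

The green channel should therefore show a few bright, discrete patches per nucleus against dim nucleoplasm and cytoplasm, with some patches missed in any single optical plane. In the merge, they will sit within blue nuclei, appearing cyan where they overlap DNA and greener where DNA is sparse. Phalloidin will mainly mark the neighbouring actin-rich neuropil, including the calyx microglomeruli. No-primary sections should lack the green nuclear patches.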